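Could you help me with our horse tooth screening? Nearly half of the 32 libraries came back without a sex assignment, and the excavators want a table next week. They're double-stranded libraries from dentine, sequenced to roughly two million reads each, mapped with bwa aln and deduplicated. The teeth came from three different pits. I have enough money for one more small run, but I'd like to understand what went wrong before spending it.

Most likely, the unassigned libraries contain too little horse DNA. At 0.1% endogenous content, common in dentine, two million reads yields only 2,000 before filtering. Sort the libraries by unique reads at mapping quality 25 or above. If the failures fall below roughly 5,000 to 10,000, that's your explanation, and clustering by pit would point to preservation.

If well-covered libraries also fail, check that the script uses the horse's 31 autosomes and X to autosome depth, since EquCab3 has no Y. Expect ratios near 0.5 for males and 1.0 for females. If you have almost no female calls and the failures cluster at roughly twice the male ratio, the reference or filters may be pulling mares below the script's cutoff. In that case, set cutoffs between your two clusters and check them on horses of known sex. Also confirm that adapters were trimmed and bwa aln used ancient DNA settings, such as -l 1024 -n 0.01 -o 2, because remapping may recover reads for free.

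Spend the run on libraries with low duplication that can reach about 10,000 usable reads, pooling according to need. One that gave 2,000 needs at least ten million raw reads in total, whereas one that gave 100 is rarely worth pursuing. For those, or heavily duplicated libraries, a new extract from cementum with a single-stranded library is the better investment.

Send the excavators a provisional table listing tooth, pit, usable reads, ratio with confidence interval, and call, marking those with too few reads as "insufficient DNA". Ask whether any teeth came from jaws with large canines, which would suggest males.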